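A tube of dye-labelled virus-like particles can glow brightly although few of those particles are detectably labelled. Membrane vesicles purified along with them can take nearly all the dye, and a bulk reading counts both.

Likewise, a greasy drug disappears from liver enzyme preparations even without the cofactor needed to metabolise it. This loss varies between preparations for unknown reasons, and calling all disappearance metabolism overstates turnover. In both cases, one contributor is credited with a shared total.

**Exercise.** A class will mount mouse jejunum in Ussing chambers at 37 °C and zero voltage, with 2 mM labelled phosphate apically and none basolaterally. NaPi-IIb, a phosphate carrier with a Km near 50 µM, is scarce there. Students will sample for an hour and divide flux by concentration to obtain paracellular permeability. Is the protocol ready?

**Solution.** Tracer arrival is another shared total, liable to exaggerate whichever route it is named after. It corresponds to the glow or the vanished drug, while transport through cells corresponds to the vesicles or the non-metabolic loss. The class would overestimate permeability between cells.

The protocol needs an addition, because a carrier can be both saturated and scarce and still rival diffusion. In this tissue, flux favours absorption at 2 mM, though it is symmetric at 70 mM. Give each group a matched piece with the 2 mM gradient and tracer reversed. They should call the flux passive only if the directions agree, and otherwise estimate permeability from reverse flux divided by concentration.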